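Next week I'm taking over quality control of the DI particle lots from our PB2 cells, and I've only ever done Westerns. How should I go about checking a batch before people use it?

Check each batch's strength, identity and safety alongside a previously accepted lot, using a thawed aliquot.

- Titer it by plaque assay on the PB2 cells. Within about threefold of the usual value is a reasonable starting limit.
- Confirm the expected deletion by RT-PCR, looking for one correctly sized band and no full-length PB2.
- Measure DI RNA relative to segments 5 and 8 by RT-qPCR. The cells supply PB2, so particles lacking the DI segment may accumulate, especially at very low production MOI, despite normal titers.
- Check that nothing grows over two or three passages on non-complementing cells. If it does, hold the lot and tell your supervisor.
- Test sterility and mycoplasma.
- Confirm that it inhibits your usual challenge virus on non-complementing cells, with UV-inactivated particles as a control. Challenge at about MOI 0.01, since high doses can hide weak lots.

Allow about two weeks. Before the handover, get the protocol and pass limits, and shadow one run for cell culture and biosafety training. Your Westerns will help if titers fall, because the cells can lose PB2 expression.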